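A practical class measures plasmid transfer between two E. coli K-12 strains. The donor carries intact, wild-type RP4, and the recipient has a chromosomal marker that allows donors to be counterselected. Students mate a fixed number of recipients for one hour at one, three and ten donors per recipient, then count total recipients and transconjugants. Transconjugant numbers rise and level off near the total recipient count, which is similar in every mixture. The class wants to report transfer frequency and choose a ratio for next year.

Question 1. When can a large donor excess make a transfer frequency misleading?

It can mislead when RP4 machinery delivers an ordinary suicide vector. Such vectors lack entry exclusion, so recipients remain open to repeated mating and may die. The fraction of survivors carrying the marker can then look good while the yield drops. The remedy is to express the exclusion gene trbK from the delivered DNA.

Question 2. Does this class need to modify its plasmid?

It does not, because the DNA being delivered is complete RP4, which already includes trbK. Each new host makes the exclusion protein and limits further mating. The steady recipient counts agree with this, and the plateau has its ordinary meaning: most available recipients have acquired the plasmid.

Question 3. How should the students finish the analysis?

They should convert colonies to cells per mating, correcting for dilution, plated volume and resuspension volume. Transfer frequency is then transconjugants divided by total recipients. They should report its mean and spread across replicates, state the mating time, and recommend the lowest ratio that reaches the plateau.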